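Why might contaminated steel pass a test for prion protein? Analysts normally look for protein that both survives an enzyme and becomes smaller. Protein dried on steel can survive with no change in size, perhaps because attachment hides the cutting sites, and so be dismissed. Making a usual sign compulsory hides every real case that lacks it. We ask users of our dust archive to keep this in mind for requests like the following.

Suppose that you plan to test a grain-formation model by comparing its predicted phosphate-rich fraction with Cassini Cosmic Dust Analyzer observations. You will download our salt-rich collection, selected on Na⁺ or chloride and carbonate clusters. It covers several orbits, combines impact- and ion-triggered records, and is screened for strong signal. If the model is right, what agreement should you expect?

The collection also makes certain usual signs a condition of entry, so a subtype that can't display them will be underrepresented. Ion triggering acts as the steel does, removing the expected sign: a record started by Na⁺ contains neither that ion nor anything lighter. Chloride and carbonate grains have clusters to vouch for them, but phosphate grains apparently never reach the collection. The observed fraction will probably be little more than a third of a correct prediction, and you could reject a sound model.

The prion analyst can accept the unshifted protein, but your missing cases aren't in the download to be rescored. We therefore recommend comparing subtypes only among impact-triggered records, about 36% of salt-rich ones. First verify that your phosphate spectra concentrate there. Then calculate their fraction within that subset and test the model against its exact binomial interval. The evidence rests on few events, and the restriction overcorrects if phosphate grains trigger on impact more easily, so report the full-collection fraction alongside it as a low estimate.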